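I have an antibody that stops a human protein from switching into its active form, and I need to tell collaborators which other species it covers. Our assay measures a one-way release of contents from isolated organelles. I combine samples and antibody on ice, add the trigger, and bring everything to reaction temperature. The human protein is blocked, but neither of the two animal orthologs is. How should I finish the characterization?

Those negatives remain open until the antibody has had time to bind at reaction temperature with no trigger present. Orthologs that bind slowly can stay unoccupied in the cold, and after triggering, the irreversible response may finish first. Your human control cannot reveal this.

1. Pre-incubate every species in parallel on ice and at reaction temperature. For membrane samples, begin with 0.1 mg/mL antibody for 30 minutes, and expect to adjust it.
2. Assess binding in each by native gel shift.
3. Only now add the trigger, and compare release with antibody-free samples. Inhibition should track binding.
4. Include untriggered, equally warmed samples with and without antibody, since heat can activate some targets.
5. Where blocking is partial, add time until binding stops increasing, then raise the concentration. Waiting cannot improve occupancy beyond equilibrium.
6. Send your collaborators each verdict with its conditions.

How often warming changes the verdict is unknown. Skip it if your organelles deteriorate when warm or if binding is already complete on ice.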